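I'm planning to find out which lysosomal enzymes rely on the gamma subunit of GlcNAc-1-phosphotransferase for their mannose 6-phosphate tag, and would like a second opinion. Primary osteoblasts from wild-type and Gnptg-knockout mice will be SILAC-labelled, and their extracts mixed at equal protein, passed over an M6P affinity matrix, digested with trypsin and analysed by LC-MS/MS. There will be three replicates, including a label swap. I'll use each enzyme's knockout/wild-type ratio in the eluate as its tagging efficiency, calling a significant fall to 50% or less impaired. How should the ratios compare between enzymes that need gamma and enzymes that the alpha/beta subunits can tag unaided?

I'm really measuring the amount of tagged enzyme, so I first wonder whether reduced synthesis could mimic poor tagging. It would take roughly a halving of expression to cross the cutoff. Gamma acts after translation, and lysosomal stress tends to maintain or raise lysosomal gene expression, so that seems unlikely as a general explanation. I'd check transcripts for borderline hits, since total cellular enzyme also falls when untagged molecules are secreted.

Next I consider capacity. Tagged proteins make up roughly a percent or less of an extract, so a milligram presents at most about ten micrograms to the matrix. Because the extracts are already mixed, handling losses and any modest overloading should affect both labels similarly.

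Could primary cells stop dividing before labelling is complete? Three doublings leave at most about 12% old protein, and five leave about 3%. Even the former would only lift a true zero to roughly 0.14 when wild type is heavy, and the swap would expose it.

I therefore expect enzymes that strongly need gamma to fall to 0.5 or well below, while those tagged adequately by alpha/beta stay near one or somewhat above. Partial dependence should give intermediate values, so the ratios are a reasonable comparative measure of tagging.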